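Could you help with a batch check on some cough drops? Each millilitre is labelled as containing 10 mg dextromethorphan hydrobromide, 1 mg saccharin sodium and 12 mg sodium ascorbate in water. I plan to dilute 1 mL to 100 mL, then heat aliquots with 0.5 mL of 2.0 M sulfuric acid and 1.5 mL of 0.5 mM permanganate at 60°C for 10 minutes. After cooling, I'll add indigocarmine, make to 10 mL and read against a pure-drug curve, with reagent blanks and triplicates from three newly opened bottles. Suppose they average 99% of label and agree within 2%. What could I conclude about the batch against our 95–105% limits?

You could not conclude that the batch meets your limits. The ascorbate will be counted as drug, so a reading of 99% could come from drops that are well under strength.

This assay measures how much permanganate the sample consumes. Whatever is left bleaches the indigocarmine, so any extra reducing agent leaves more blue colour and raises the apparent drug content. Saccharin is of little concern, but ascorbate reduces acidic permanganate almost immediately.

There is also plenty of it. A 1 mL aliquot of your dilution would hold roughly 0.27 µmol of drug and 0.61 µmol of ascorbate. Even if oxidation stops at dehydroascorbic acid, that ascorbate uses about 0.24 µmol of permanganate, a third of the 0.75 µmol added. Further oxidation at 60°C would use more. A smaller aliquot won't help, because the ratio of ascorbate to drug stays the same.

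Neither your reagent blanks nor your standards contain ascorbate, so they cannot correct for it. Agreement within 2% shows precision, but all three bottles share the same bias. Since correctly made drops should read well above label, 99% would be a reason to investigate low drug content, degraded ascorbate or both.

Assay the batch by a validated HPLC method, or extract the dextromethorphan base from alkaline solution and measure it by UV against similarly treated standards. Check either method with a drug-free placebo and a spiked placebo before judging the batch.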